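A fungal spore resting on an airway cell may barely take up a wall dye, probably because the cell has stalled its germination. An assay that treats unstained spores as sheltered inside cells then wrongly calls it engulfed.

In tumors, impaired T cells can escape a probe that binds their receptors, probably because those receptors are too few or too weak. In both cases, a change in condition is mistaken for absence from the place being searched.

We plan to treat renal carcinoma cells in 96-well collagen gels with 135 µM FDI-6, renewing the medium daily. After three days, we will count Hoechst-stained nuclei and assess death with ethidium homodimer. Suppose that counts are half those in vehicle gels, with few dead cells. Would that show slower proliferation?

This count also assumes that affected cells stay detectable.

- Drug exposure matches the airway cells' influence or the tumor environment.
- Hoechst matches the wall dye or receptor probe.
- "Never produced" matches "engulfed" or "not present".

Slower proliferation therefore doesn't follow. Through an unknown mechanism, this exposure can leave about half the cells without a visible nucleus, and ethidium may pass over them.

Define cells with 2 µM calcein-AM, applied for 30 minutes, without nuclear seeding. Add ethidium-positive cells and inspect transmitted light for faint bodies. Assign DNA pieces to their enclosing bodies, then compare total cells, fragmented fractions and undetectable fractions between arms.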